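About ten molecules of metal sulfide in a cell can be enough for the stain called autometallography. Even so, brain sections that it leaves unstained often reveal metal under laser ablation mass spectrometry. The stain probably responds only to particular deposits, while the spectrometer counts the element in any compound.

Sugar chemists have a similar difficulty. They identify a chain's final galactose by clipping it off with an enzyme, but in zebrafish eggs that galactose can sit on a second one, where the usual bovine enzyme won't cut. In both fields, excellent performance on one form says little about the next.

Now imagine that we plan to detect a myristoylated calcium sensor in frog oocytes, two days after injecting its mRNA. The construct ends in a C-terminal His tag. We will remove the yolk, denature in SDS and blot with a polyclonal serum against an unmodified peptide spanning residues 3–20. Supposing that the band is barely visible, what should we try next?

Notice that our only evidence would come from a reagent made against a different form of the target. Such a reagent can't distinguish scarcity from failure to recognise. The serum is our stain or enzyme, and the lipid-bearing sensor our unstained metal or uncut sugar. We could spend weeks improving expression that was already good.

Myristoylated protein can be almost invisible to this sort of serum, although it is unfolded and Gly2 falls outside the immunogen. Perhaps the lipid hides the epitope. With only one antiserum as precedent, we can merely suspect it in oocytes. So before injecting more mRNA, probe dilutions of wild type and a Gly2-to-alanine mutant with both serum and anti-His, and confirm modification with tritiated myristate. If anti-His sees both while the serum favours the mutant, measure expression by the tag.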